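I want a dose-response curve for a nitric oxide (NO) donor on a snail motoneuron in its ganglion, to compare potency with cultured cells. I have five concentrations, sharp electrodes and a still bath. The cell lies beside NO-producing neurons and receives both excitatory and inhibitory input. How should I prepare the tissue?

Your curve needs a true zero, and the preparation makes what you are dosing. Any built-in supply uses up part of the response range before you start. Biochemists meet this when they omit an enzyme from a reaction mixture, only to have it arrive as an impurity in the other ingredients.

With NO coming from next door, your zero could sit near the plateau, making a sensitive cell look unresponsive.

Ganglia can saturate their own NO response, so suppress synthesis before attributing a flat curve to inhibition. Preincubate for one to two hours with 1 mM L-NAME and 100 µM 7-nitroindazole, alongside vehicle controls. Check whether the dose that works in culture now works in the ganglion, and if so, run all five concentrations under those conditions.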